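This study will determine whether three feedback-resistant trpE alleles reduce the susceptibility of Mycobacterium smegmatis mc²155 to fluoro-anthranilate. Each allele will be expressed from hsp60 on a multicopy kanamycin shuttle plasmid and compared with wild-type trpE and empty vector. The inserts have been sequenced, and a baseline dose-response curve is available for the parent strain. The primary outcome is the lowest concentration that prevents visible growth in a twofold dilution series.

Variant strains will be generated by electroporating desalted, directional ligations directly into mc²155 and plating each complete recovery on 25 µg/mL kanamycin. Routine assembly in DH5α could supply the wild-type control yet eliminate every test allele, because hsp60 also drives expression in that host. Neither nutrient-rich medium nor absence of the partner subunit will be treated as a safeguard.

An isolate will enter the analysis only after a positive vector-insert junction PCR, a correct digest, and an exact sequence across promoter and insert. All checks will use DNA amplified from the mycobacterial isolate.

Susceptibility will be measured without tryptophan and expressed as each strain's inhibitory concentration divided by that of the empty-vector strain. We expect ratios near one for wild type and above one for the dominant variants.

Because the rationale rests on little evidence and is extrapolated to this species, a small aliquot of every ligation will also enter DH5α. Recovery of wild type alone will be read as suggesting counterselection, without proving toxicity. Failure of wild type as well will trigger technical troubleshooting.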